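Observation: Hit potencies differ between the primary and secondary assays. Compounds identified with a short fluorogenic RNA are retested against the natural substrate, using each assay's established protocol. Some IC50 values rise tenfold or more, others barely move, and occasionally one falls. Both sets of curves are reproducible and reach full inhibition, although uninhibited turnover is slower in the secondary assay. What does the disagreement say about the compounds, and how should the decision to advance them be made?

The disagreement most likely reflects real inhibition that depends on substrate and conditions. An IC50 belongs to the assay as much as to the compound, and shifts that vary between compounds suggest different mechanisms. Advance mainly on potency against the natural substrate under near-physiological conditions, once you have checked that the secondary assay can resolve it.

Check enzyme concentration first, because slower assays are often run with more enzyme. An IC50 cannot fall much below half the active enzyme concentration, so potent compounds bunch at a floor while weaker ones barely move. Repeat a few curves with threefold less enzyme. If the values fall, use less enzyme or fit with the Morrison equation.

Next compare substrate concentrations relative to Km. For a competitive inhibitor under steady-state conditions, IC50 equals Ki multiplied by (1 + [S]/Km). Greater saturation therefore weakens competitive inhibitors, leaves pure noncompetitive ones unchanged and strengthens uncompetitive ones, which could explain the whole pattern. Natural substrates often bind more tightly, so equal concentrations need not mean equal saturation. They may also have a different rate-limiting step, such as product release.

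To separate these effects, take two or three compounds from each group and test both substrates with matched buffer, magnesium, DMSO and preincubation, keeping conversion below 20%. Check that DMSO level against a solvent-free control first, since with some enzymes, such as bacterial RNase P, the screening level can inhibit cleavage of a more native substrate in lower magnesium and salt. If yours is slowed, lower the DMSO or try stocks in PEG 200, checking solubility and enzyme tolerance. Use substrate at about 0.2, 1 and 5 times its own Km. If potencies converge, the protocols caused the difference. If a compound still favours the short RNA, check for binding to that RNA or its labels, and add it to cleaved product to detect quenching. A repeat with 0.01% Triton X-100 helps expose aggregators.

Prioritise compounds that retain useful natural-substrate potency, spare an unrelated enzyme and show sensible trends among analogues. Those that improve deserve a close look, and a tenfold loss alone is no reason for rejection. If mechanistic work is impractical, rank on the secondary assay and carry forward a representative of each chemical series.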